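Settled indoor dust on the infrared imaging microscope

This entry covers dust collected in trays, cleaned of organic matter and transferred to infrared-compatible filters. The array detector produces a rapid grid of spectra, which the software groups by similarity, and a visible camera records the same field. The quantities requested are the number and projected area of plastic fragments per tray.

1. Load sparsely and mount the filter flat, because touching fragments merge and poor focus spoils outlines.
2. Count and size from the visible image, preferably in darkfield. Infrared spectra weaken at edges, as Raman spectra do, so rapid grids tend to understate number and especially area.
3. Threshold locally, with separate passes for large and small fragments, since one global cutoff can miss many.
4. Tune against several hand-marked fields. Review false detections and misses individually, as totals conceal them.
5. Take one longer spectrum well inside each fragment, near its centre, accumulating enough scans for a clear library match. Try extra positions on some to confirm that one is representative.
6. Count the confirmed plastics and add their visible areas, so that weak rim spectra cannot shrink the result.
7. Reserve careful mapping for faint or mixed fragments, which a photograph and one spectrum may misrepresent.
8. In one field, divide grid area by confirmed visible area. Evidence on the loss is inconsistent between labs, so this instrument needs its own check.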